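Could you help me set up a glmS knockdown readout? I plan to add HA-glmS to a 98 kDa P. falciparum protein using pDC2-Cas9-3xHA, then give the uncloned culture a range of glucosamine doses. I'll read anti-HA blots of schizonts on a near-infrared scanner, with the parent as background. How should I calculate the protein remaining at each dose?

Identify the right band first. Cas9 expression can outlast selection, adding HA bands near 168 and 95 kDa. Subtracting the parent removes neither, so the lower one would make your knockdown look weak.

Include a line with the same Cas9 as its sole HA protein, scan the entire membrane, and verify its 168 kDa band. Measure only a band that both this line and the parent lack, trying a longer run if it merges with the 95 kDa signal. Normalise that band to your loading control, then divide each dose's value by the untreated value.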